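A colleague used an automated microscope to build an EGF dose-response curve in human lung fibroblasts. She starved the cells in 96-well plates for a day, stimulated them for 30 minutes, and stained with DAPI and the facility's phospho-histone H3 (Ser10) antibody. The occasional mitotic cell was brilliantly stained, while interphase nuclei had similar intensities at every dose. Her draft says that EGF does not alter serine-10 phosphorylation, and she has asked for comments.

Repeat the plate with an antibody against the combined H3K9me2S10ph epitope, keeping the facility antibody in matched wells. Dimethylation of lysine 9 prevents many S10ph antibodies from binding, and those methylated tails are where the EGF-induced increase is detected in starved fibroblasts. A microscope inherits this blind spot from its antibody. Bright mitotic cells prove that staining worked, but not that every phosphorylated form was visible.

Before staining, use a peptide dot blot to show that the new antibody recognizes K9me2S10ph and ignores unmodified, K9me2-only and S10ph-only tails. Include 750 pM EGF among the doses, block with BSA, and keep exposures unsaturated. Exclude mitotic cells, which are rich in the dual mark, and confirm similar DNA-content profiles across wells.

For each antibody, divide background-corrected nuclear intensity by its vehicle mean and plot a separate curve. Findings from different groups are mixed, so this plate must settle whether the pattern applies here. Until then, the draft can say only that the original antibody's signal was unchanged.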